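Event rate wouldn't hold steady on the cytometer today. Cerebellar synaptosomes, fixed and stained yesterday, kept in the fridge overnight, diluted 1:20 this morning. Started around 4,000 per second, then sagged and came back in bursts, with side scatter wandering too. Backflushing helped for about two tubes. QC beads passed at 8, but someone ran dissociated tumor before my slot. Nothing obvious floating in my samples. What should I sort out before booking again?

My best bet is a partial clog, since an erratic rate with wandering side scatter means unstable flow, and backflushing briefly helped. The question is whether tumor debris is lodged in the instrument or your samples keep blocking it. The 8 o'clock QC says nothing about its state after the tumor run, and fixed synaptosomes can form invisible aggregates overnight.

Ask the core to clean it first, typically with 10 minutes of 10% bleach on high, then their approved detergent and water. Have them check the sheath filter for air and the tube seal, if there is one, for leaks, since either can mimic a clog.

Before loading any sample, run beads for five minutes and plot side scatter against time. If they wander, it's the instrument, and it needs a flow cell soak or a new sample line. If they're steady, run two or three of your tubes and repeat the beads. Newly unstable beads implicate your prep. If only the samples fluctuate, suspect clumping or settling. Today's leftovers will do for this test.

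For the next prep, use fewer, gentler spins, resuspend pellets thoroughly before adding fixative, and stain on the day if you can. Formaldehyde clumps suspended synaptosomes even when quenched, so if you use it, try 2 to 2.5 mM of the crosslinker EGS in PBS for 10 minutes instead, quench with 50 mM glycine, and recheck your antibodies. Dilute in 0.1 µm filtered PBS, pipette gently, and pass each sample through a 35 µm strainer just before running. That removes cloggers but not small aggregates, so if clumping persists, try filtered 0.1% BSA in the buffer after fixation. Use the lowest flow rate, aim for about 1,000 events per second, and run water between tubes. Try 1:40, 1:80 and 1:160: the rate should halve at each step while median fluorescence holds, showing that separate particles aren't being counted together. Aggregates survive dilution, so also stain largely exclusive markers such as VGLUT1 and VGAT, where double positives suggest clumps.

Book the first slot after a clean, and bring a buffer blank. I'd repeat today's measurements, using stable stretches of the time plot only as a rough guide.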